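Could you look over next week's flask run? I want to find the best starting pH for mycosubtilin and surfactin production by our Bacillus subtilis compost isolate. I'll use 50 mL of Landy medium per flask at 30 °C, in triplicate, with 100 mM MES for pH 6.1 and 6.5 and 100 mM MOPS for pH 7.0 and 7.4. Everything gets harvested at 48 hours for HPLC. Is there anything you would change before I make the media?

Yes, use 100 mM MOPS alone (20.9 g/L free acid) at all four values. MES at your concentration can cut mycosubtilin roughly sixfold and lower surfactin too, making acidic conditions look falsely poor. Blending the two risks suppressing everything. Accept some extra drift, especially from 6.1, and add an unbuffered control. The effect is not established across strains, so check both buffers at 6.5 if you still want MES.

Also, measure pH, biomass and both products every 12 hours through at least 72 hours. Surfactin can surge after your planned harvest, while mycosubtilin can peak and fall.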